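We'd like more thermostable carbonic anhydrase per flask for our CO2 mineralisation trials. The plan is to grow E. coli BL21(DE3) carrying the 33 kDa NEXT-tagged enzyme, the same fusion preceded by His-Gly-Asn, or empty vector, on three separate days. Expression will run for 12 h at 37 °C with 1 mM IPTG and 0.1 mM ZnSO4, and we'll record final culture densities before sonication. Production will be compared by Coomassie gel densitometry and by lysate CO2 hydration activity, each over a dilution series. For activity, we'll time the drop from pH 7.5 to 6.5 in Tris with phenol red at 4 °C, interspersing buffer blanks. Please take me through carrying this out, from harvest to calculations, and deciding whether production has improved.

I first wonder whether His-Gly-Asn changes activity per molecule. Three residues at the far end of a solubility tag are unlikely to disturb the active site, and they add only about 1% to the mass. The gel also measures amount independently, so a change large enough to mimic improved production would show up as altered activity per unit of band.

Next I ask what fails to cancel against the controls. Buffer blanks lack the lysate's buffering and host enzymes, but equally diluted empty-vector lysate covers both, and these should be small at the dilutions needed. Cell mass may also differ, so equal-density comparisons must be converted back to whole flasks.

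The plan is sound, so I'd record OD600 and culture volume, pellet equal volumes, and resuspend in identical volumes of cold buffer. I'd sonicate identically on ice, save some total lysate, and clarify the rest. Then I'd run twofold dilutions of total and soluble fractions, with all three strains on each gel, subtract empty-vector background near 33 kDa, and compare slopes in the linear range.

For activity, I'd start with cold 20 mM Tris near pH 8.3 containing phenol red, add sample and then a fixed volume of ice-cold CO2-saturated water, and time the fall from 7.5 to 6.5 using absorbance thresholds calibrated at 4 °C. Units are (t0 − t)/t, where t0 comes from neighbouring blanks. Using dilutions where units scale with lysate added, I'd calculate units per mL of undiluted lysate, subtract the empty-vector value, and multiply by lysate volume and the ratio of culture volume to harvested volume. That gives units per flask, and dividing by OD600 times culture volume gives yield per biomass.

Finally, I'd calculate each day's modified-to-parent ratio. Production has improved if soluble band and activity per flask both rise on all three days, beyond assay scatter. More band without more activity would mean extra protein but no useful gain.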